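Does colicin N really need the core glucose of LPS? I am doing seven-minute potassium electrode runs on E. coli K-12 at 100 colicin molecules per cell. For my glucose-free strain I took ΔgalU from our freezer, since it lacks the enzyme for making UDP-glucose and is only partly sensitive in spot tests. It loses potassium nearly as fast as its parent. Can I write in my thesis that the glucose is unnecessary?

Best answer: Not yet, because galU only supplies the precursor, and its deletion can be leaky. With about a million LPS molecules per cell, even a hypothetical 1% remainder would outnumber your colicin a hundredfold. Run ΔwaaG, which lacks the transferase that attaches the glucose, and ΔwaaF, the safest negative control. Expect both to match their untreated traces, but confirm this at your dose and duration. Spot tests cannot decide it, as ΔwaaG also looks partly sensitive by growth. Leftover receptor is plausible but needs measuring, so examine your mutant's LPS.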